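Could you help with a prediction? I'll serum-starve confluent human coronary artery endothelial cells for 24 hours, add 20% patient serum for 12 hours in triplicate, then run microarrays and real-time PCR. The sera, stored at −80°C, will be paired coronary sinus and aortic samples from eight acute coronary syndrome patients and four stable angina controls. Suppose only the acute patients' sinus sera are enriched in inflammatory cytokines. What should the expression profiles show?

Serum is itself a strong stimulus for these cells. Clotting releases platelet growth factors, TGF-beta and lipid mediators, and adding these after starvation will shift many growth and stress transcripts. Heparin and contrast agent from catheterisation may come along too, and heparin can bind chemokines and alter growth factor signalling. To create or erase a sinus-specific response, however, these would have to differ systematically within pairs or block cytokine action broadly. If both samples are drawn close together and processed alike, neither is likely. Medium removal and RNA purification should also leave little heparin to inhibit PCR.

Starvation is the other step that does more than intended. Primary endothelial cells tolerate 24 hours without serum imperfectly, and some may die or detach. Extensive loss could obscure the response, but confluent cultures are more resilient, and every group gets the same treatment. If the monolayers are intact at dosing, this should mainly affect the shared background.

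Finally, the cells see the cytokines at one fifth of their serum concentration. Storage at −80°C should preserve them, and serum supplies the soluble IL-6 receptor that endothelial cells need to respond well to IL-6. Dilution could make a slight enrichment hard to detect, so it limits the likely size of the response without changing its direction.

I would expect the acute patients' sinus sera to produce higher inflammatory gene expression than their paired aortic sera, with little or no sinus–aortic difference in stable angina. Likely transcripts include CCL2, CXCL8, IL6, ICAM1 and VCAM1, depending on which cytokines are enriched. The changes will probably be modest, and early responders such as SELE may be past their peak at 12 hours. Real-time PCR should agree in direction, often with larger fold changes than the arrays. The most informative comparison is the within-patient sinus–aortic difference between the two groups.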